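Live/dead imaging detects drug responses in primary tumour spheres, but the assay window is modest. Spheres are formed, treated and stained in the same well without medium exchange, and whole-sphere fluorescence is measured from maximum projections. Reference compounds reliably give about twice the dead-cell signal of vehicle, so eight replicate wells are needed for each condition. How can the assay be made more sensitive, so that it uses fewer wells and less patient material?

The likeliest limit is background from cells that died during seeding. Without a medium exchange, they stay in the well and stain in every condition. Confirm this by staining a few wells before dosing, then make these changes:

- Start cleaner. Remove dead cells before seeding, or give formed spheres two or three gentle half-volume exchanges before treatment. Avoid washing afterwards, which loses drug-killed cells.
- Use each well as its own baseline. Add a dye suited to long incubations, such as DRAQ7, image before dosing, and measure the increase at 24, 48 and 72 hours.
- Refine the measurement. Maximum projections discard depth information, so count dead nuclei in individual planes, mask out pre-existing debris, and score the rim separately from any necrotic core.
- Normalise for cell number. Finish with a detergent kill and reimage once the signal plateaus, expressing death as a fraction of that maximum.

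If vehicle spheres have dead cores, seed fewer cells and aim for 200 to 300 µm, which also saves material.

Pilot this with vehicle and one reference compound. Replicate needs scale with variance, so cutting the standard deviation by 30% at the same effect size takes you from eight wells to about four. If the window stays narrow, check your seeding medium for Y-27632, a survival supplement that can mask killing. This varies by drug and some cultures need it, so compare vehicle and drug with and without washout before dropping it. If imaging still falls short, try a 3D ATP endpoint, although it combines death with growth arrest.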